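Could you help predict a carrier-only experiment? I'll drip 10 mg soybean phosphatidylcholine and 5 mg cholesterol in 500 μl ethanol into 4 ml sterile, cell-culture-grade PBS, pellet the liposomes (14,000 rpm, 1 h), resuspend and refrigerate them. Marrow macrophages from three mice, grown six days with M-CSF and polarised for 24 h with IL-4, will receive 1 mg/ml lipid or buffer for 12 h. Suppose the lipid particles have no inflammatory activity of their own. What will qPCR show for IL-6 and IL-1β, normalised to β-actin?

Expect IL-6 and IL-1β mRNA to stay low and similar to the buffer controls, with fold changes near one and no consistent induction across the three mice.

IL-4-polarised macrophages express little of either transcript, and taking up an inert phosphatidylcholine and cholesterol carrier gives them no reason to switch these genes on. Could endotoxin picked up during preparation do so instead? A clear response would take roughly 0.1 to 1 ng/ml in the well, which would need a contaminated reagent or vessel, or bacterial growth in storage. You are using lipids of non-bacterial origin dissolved in ethanol, cell-culture-grade PBS that is normally tested for endotoxin, and refrigeration. Nothing there points to such a source, so it does not change the prediction.

β-actin Ct values should be similar between treatments, while the cytokines should amplify late, with IL-6 possibly near the detection limit. At those levels, scatter of roughly twofold in either direction is unremarkable. Compare each lipid-treated sample with buffer-treated cells from the same mouse, and the pairs should look much alike.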